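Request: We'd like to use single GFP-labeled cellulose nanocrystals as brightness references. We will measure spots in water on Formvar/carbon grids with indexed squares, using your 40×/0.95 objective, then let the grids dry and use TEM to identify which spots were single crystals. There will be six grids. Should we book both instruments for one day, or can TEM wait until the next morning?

Reply: People usually fear losing their fields between instruments, but your indexed squares take care of that.

Neither booking avoids the real difficulty, which is that you certify each object only after taking away the liquid it was measured in. Free particles get swept about and bunched during evaporation, however soon you look afterward. True singles would be rejected as clumps, and a stray crystal could settle where a bright cluster had been, giving you a falsely high reference.

Please bring the crystals in 1% gelatin, which holds them apart and in position through drying, keeps GFP bright, and doesn't mask them in TEM. Mix equal masses of 2% gelatin and 0.002 mg/mL crystals, warm at 45 °C for 15 minutes, and cool. Load each grid here with 5 µL, blot after 2 minutes, and image promptly. Book TEM for whenever the grids will be dry, with no washing or staining in between, and reserve the start of that session for confirming that the spot patterns agree.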